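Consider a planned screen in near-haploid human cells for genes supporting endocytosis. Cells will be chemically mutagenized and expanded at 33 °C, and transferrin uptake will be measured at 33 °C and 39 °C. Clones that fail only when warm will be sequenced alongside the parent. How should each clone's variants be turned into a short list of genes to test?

Start with what the screen selects. A clone passes if its remaining gene activity meets its needs at 33 °C and falls short at 39 °C. That can happen because activity drops on warming. It can also happen when activity is always zero and the gene is needed only when warm.

The second route is real, since mouse FM3A cells lacking DIAPH3 have a temperature-sensitive division defect. One gene in one background cannot tell us how often human uptake mutants will arise that way, but nothing in this screen excludes them. The procedure follows from that.

First, mutagenesis produces both substitutions and truncations, and selection admits both. Keeping only missense variants imposes a condition that the experiment never imposed. The starting set is therefore:

**Candidates = missense or truncating variants that are absent from the parent and leave no normal copy.**

Second, the screen never asks whether a gene is needed at 37 °C, so dispensability there cannot disqualify it.

Third, most variants are passengers, and mutants of one gene can stall at different points. Narrow the set by membrane traffic broadly, a workable filter that has yet to be compared with alternatives.

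Fourth, replacing a missing function should restore uptake. Test wild-type cDNA against empty vector at both temperatures, and move past expressed constructs that do nothing.

Fifth, both routes predict rescue, so a rescued truncation needs more evidence. Blot mutant and parent at 33 °C with an antibody directed upstream of the lesion. A remnant could be heat-labile, while its absence favors a null.

Finally, if absence is enough, a fresh deletion should reproduce the defect. Make one in the parent at 33 °C. Accept loss as sufficient if uptake fails on warming and cDNA restores it, and otherwise examine the remnant or other variants.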